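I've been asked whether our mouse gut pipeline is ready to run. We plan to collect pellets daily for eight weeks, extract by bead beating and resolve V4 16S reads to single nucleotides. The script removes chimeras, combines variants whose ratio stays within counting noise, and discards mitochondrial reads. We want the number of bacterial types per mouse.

The combining step makes me pause, because it infers physical identity from behaviour. Distinct things can rise and fall together when something ties them to the same conditions.

In the mouth, different genera can track that closely, probably through shared habitat or dependence. I suspect gut bacteria could too. Every such pair would lower our count by one and conceal an association. Meanwhile, gene copies whose ratio wanders, perhaps with strain turnover, would be counted twice.

So it isn't ready. A flat ratio doesn't establish a shared cell, and drift doesn't exclude one. I'll have the script only nominate correlated pairs, then classify both sequences and BLAST them against whole genomes of both taxa and their relatives. Tight partners matching exactly at separate loci in one genome get merged. Those matching different taxa, and each other's genomes poorly, stay apart. Where mouse isolate genomes can't settle a close pair, I'll report the count both ways.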